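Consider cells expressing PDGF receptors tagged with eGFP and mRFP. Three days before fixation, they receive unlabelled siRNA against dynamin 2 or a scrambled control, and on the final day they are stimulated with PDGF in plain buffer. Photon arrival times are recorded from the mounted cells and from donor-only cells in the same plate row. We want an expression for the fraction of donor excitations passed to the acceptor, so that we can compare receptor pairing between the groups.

An isolated donor decays at rate k, so τD = 1/k. Transfer adds a rate kT, giving τDA = 1/(k + kT). The transferred fraction is therefore E = kT/(k + kT) = 1 − τDA/τD.

A retained fluorescent drug such as dynasore would change each measured lifetime to roughly (1 − f)τcell + fτdrug. Its photon share, f, varies between cells, so even matched references would leave false FRET. Here dynamin was depleted with unlabelled siRNA, making f zero. Apply the ordinary formula, using each row's donor-only lifetime.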